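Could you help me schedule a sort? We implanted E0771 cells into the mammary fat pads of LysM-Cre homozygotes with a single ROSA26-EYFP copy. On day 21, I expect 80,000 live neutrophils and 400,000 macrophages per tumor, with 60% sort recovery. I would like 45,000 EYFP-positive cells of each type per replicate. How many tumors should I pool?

LysM-Cre labeling can be far poorer in tumors than in healthy blood, even in homozygotes. Start by assuming 0.2 for neutrophils and 0.5 for macrophages.

Multiplying cells by labeling and recovery predicts 9,600 neutrophils and 120,000 macrophages per tumor. Neutrophils are limiting, so pool five tumors. A blood-based 70% would have suggested only two.

Because other groups' findings vary, verify those fractions on day 21 before committing the cohort. Gate by surface markers, then compare EYFP with a Cre-negative tumor. Take blood and lung too, expecting better-labeled lung neutrophils and almost entirely positive alveolar macrophages.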